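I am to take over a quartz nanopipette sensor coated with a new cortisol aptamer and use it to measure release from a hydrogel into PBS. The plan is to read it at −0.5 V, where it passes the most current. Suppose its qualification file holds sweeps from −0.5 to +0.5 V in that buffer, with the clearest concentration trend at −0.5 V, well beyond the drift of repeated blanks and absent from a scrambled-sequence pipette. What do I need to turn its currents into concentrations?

My first question is whether the reading voltage has been earned. A large current alone wouldn't justify it. In quartz tips about 10 nm wide in 1× PBS, dopamine and serotonin aptamers respond on the low-current branch, at positive bias, so someone who picks the bigger current can miss a working sensor.

That pattern isn't established for other aptamers, however. For a new one, the choice rests on full sweeps, repeated blanks and a scrambled control, and this file contains all three. They put the best response at −0.5 V. Whatever the molecular cause, the planned voltage is right.

So the job is an ordinary calibration.

1. I'll keep the buffer, sweep settings and electrode connections used for qualification, with voltage defined as pipette relative to bath.
2. I'll record repeated blanks and average their current at −0.5 V to get I₀. Their variation will show how small a change I can trust that day.
3. I'll run cortisol standards from very dilute upward, letting each reading settle. Saving the whole sweep costs little, so I'll do that too.
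4. For each standard, I'll calculate (I − I₀)/I₀ at −0.5 V and plot it against log concentration. Both currents are negative, so a positive value means that the current has grown in magnitude.
5. I'll take the direction and working range from this curve, since neither can be borrowed from a different aptamer.
6. I'll measure the release samples in the same way, along with PBS exposed to an unloaded gel. Any sample on the plateau will be diluted and reread, and its result multiplied by the dilution factor.

There is no reason to move to positive bias or repeat the search for a voltage. I'll calibrate and measure at −0.5 V as planned.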